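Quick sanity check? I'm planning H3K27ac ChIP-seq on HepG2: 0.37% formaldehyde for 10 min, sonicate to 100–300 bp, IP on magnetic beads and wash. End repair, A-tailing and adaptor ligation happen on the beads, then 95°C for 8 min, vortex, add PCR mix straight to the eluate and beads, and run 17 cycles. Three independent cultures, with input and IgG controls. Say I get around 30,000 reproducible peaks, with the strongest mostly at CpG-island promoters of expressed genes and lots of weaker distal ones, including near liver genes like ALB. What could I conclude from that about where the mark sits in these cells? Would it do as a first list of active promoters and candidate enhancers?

Histone ChIP relies on an abundant epitope that stays attached to DNA through shearing and washing. Nucleosomes in cultured HepG2 cells meet that requirement even with light fixation. Peak calling also assumes a reasonably even background, which this aneuploid line lacks, but comparison with matched input largely corrects for copy number.

The brief heating step could conceivably recover fragments unevenly, particularly by melting AT-rich DNA. However, adaptors are already attached, single strands remain good PCR templates, and both eluate and beads enter the reaction, so melted DNA is not discarded. Incomplete cross-link reversal and 17 cycles may shift relative peak heights somewhat. To create the pattern, though, bias would have to generate thousands of local peaks absent from the controls and favour expressed genes. Base composition would not plausibly do that, or single out distal sites near ALB.

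The result would therefore show H3K27ac concentrated at active promoters, with weaker enrichment at distal elements consistent with the cells' liver origin. It would serve well as a first list. After removing blacklisted regions, peaks within about 1–2 kb of transcription start sites can be labelled active promoters and the rest candidate enhancers, whose function and target genes remain to be established.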